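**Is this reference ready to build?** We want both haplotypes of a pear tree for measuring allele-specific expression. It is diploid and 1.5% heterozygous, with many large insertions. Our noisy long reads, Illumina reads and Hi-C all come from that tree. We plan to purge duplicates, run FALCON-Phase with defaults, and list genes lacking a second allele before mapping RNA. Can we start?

**Best answer.** People usually ask whether the Hi-C matches the assembled genotype, but yours comes from the same tree.

I would look instead at the step where pieces are cut to fit before being inventoried. When cutting removes a region unlike the rest, the total shrinks and the remainder gives a skewed picture. Microscopists meet this when flattening retinas: dissection takes off the sparsely populated rim, so even perfect counting gives too few cells at too high a density.

Your rim is the end of each haplotig, the contig representing the alternative haplotype. Ends carrying haplotype-specific sequence may fail to align to the primary contig. Lose them and the haplotypes look too similar, while some genes appear to lack an allele that the tree really has.

So change one thing first. FALCON-Phase keeps only each haplotig's aligned span when it minces the contigs, which can silently cost tens of megabases. Edit the script that converts alignments into placements so that every placed haplotig starts at zero and ends at its full length, still using the alignment to locate it. Run Merqury with your Illumina reads before phasing and on both phases together afterwards. The peak of missing heterozygous k-mers should barely grow. Build your gene list by aligning unzip-style haplotigs to the phased primary assembly, because pseudohaplotypes fill gaps with primary sequence, and confirm absences with read depth and breakpoint-spanning reads.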